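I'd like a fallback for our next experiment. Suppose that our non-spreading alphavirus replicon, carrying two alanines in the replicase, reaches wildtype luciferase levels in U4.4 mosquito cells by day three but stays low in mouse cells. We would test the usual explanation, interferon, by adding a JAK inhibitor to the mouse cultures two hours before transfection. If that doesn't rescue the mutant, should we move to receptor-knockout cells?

Both experiments rest on an apparent success, recorded after a long period in which recovering the lost function would pay. Under those conditions, even very rare individuals that recover it can supply most of the final population. Bacteriologists meet this when they undo a mutation needed for using a nutrient, then preculture with that nutrient present. New compensating mutants probably expand, and the mutation seems never to have been needed.

Your three days in mosquito cells offer the same opportunity to polymerase errors that restore the original residues. You could be blaming mouse immunity for a defect present in both hosts.

Before ordering knockouts, or even adding inhibitor, find out which RNA the mosquito cells contain. A double-alanine replicon can be mixed with wildtype by 48 hours and almost replaced by 72, although the evidence is too thin to say how often or why hosts differ. Sample both lines at 24, 48 and 72 hours, digest template DNA, and sequence across the substitutions by RT-PCR alongside your input. Growing wildtype peaks would mean that the mutant is impaired in mosquito cells as well, which you should confirm from a fresh, verified clone. Return to immunity only if the alanines persist without compensating changes and early mosquito kinetics match wildtype.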